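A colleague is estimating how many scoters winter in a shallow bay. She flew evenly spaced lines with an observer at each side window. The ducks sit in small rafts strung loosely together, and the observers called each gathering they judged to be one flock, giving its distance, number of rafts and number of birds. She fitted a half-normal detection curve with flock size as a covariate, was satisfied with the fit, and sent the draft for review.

The draft needs one more check, because the observers decided where each flock ended. A gathering under the aircraft can be called from both windows, while an identical one farther out is called once. Records then become scarcer and larger with distance even if no duck is missed. The curve reads this as lost birds, and neither a good fit nor the size covariate protects against it. A false detection probability of 0.8 raises the estimate by a quarter.

Please sum rafts and birds in equal-width distance bands, pooled and by winter, and plot them beside flock counts and rafts per flock. The sums survive any regrouping, so let them decide. Resample whole lines to see whether a few enormous flocks could conceal a decline.

If the sums are level out to distance w, replace the curve with a strip estimate: birds within w divided by 2wL, where L is the length flown. If they fall, narrow the strip or fit detection, preferably to individual rafts. Report an index unless you know what fraction is underwater or overlooked.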